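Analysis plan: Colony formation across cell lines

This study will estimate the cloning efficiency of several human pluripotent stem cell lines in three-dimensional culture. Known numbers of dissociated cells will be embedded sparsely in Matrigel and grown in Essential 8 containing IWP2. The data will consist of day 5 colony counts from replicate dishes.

The primary outcome, 100 × colonies / cells seeded, will come from dishes seeded with both 1% (w/v) serum albumin and 10 µM Y-27632. ROCK inhibition alone would understate each line's capacity, because isolated embedded cells continue to die in this albumin-free medium. The combination is expected to give survival comparable to 10% CloneR. As the evidence is limited and varies between laboratories, each line will also be seeded with either additive alone and with CloneR. All conditions will run in triplicate, and the benefit will be reported per line.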